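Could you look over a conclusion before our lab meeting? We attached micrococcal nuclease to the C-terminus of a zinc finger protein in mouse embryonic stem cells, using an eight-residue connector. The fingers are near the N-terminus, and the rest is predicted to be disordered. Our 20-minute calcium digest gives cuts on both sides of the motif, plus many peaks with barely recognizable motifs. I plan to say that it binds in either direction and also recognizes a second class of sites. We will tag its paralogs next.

Both claims could be wrong. A protein facing one way can cut both flanks when the nuclease swings on a disordered tail, however short the connector. Your extra peaks might be incidental cuts accumulating near real sites.

I would put the enzyme on the N-terminus, beside the fingers, with about 33 mostly hydrophilic residues between them, including 3×FLAG. Use that spacing for the paralogs too. Eight residues need not tighten the pattern and can silence a fusion entirely. This advice has only a small basis in yeast, so check your new construct against the old at known targets.

Collect at around 30 seconds and call sites there. Align strong matches (p < 0.001) by strand, subtract equally normalized free nuclear nuclease, and compare flanks. Claim orientation if one side dominates, and otherwise leave it undecided.

For the proposed second class, apply your motif search and alignment to random positions, then compare DNA shape and proximity to strong sites. Present those peaks as unconfirmed until an independent binding assay supports them.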